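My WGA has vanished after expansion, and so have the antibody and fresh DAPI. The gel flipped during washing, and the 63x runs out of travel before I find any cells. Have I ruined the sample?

Probably not. Most likely the gel is upside down and your cells are beyond the objective's reach. They sit at one face of a gel that may now be a millimeter or more thick, while a 63x typically reaches only 0.1 to 0.3 mm. Fresh DAPI vanishing too fits that, because it doesn't depend on your earlier labels surviving.

Switch to a 10x and focus through the whole gel in the DAPI channel, expecting large, dim nuclei. If they're at the far surface, slide the gel onto a coverslip with a soft brush and turn it over. Wick away the water underneath, since even that layer can use up your working distance. Center on some cells before returning to the 63x, ideally on polylysine-coated glass to stop drift.

If neither face shows anything, shrink the gel in PBS and restain with 1 µg/mL DAPI for 20 minutes. Image it in PBS, where the signal is more concentrated and DAPI stays bound better. Nuclei without the other labels suggest an anchoring or digestion problem, so use fresh anchoring reagent next time. No nuclei anywhere suggests the cells stayed on the original coverslip or were trimmed away, and only then would I start over.

Once you find the cell side, cut an asymmetric notch in one corner so you can spot a flip at a glance.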